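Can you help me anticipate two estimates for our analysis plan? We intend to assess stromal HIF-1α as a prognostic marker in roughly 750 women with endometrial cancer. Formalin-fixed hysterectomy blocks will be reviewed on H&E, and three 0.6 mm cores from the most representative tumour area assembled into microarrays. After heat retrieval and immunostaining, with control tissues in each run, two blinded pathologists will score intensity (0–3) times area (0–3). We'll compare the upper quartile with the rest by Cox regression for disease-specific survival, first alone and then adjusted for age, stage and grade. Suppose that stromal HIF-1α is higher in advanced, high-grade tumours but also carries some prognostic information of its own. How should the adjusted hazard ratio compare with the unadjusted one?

The unadjusted estimate will combine two things. Women in the upper quartile will more often have advanced, high-grade disease, which raises their risk of dying from the cancer, and they will also carry whatever additional risk the marker identifies. Adjusting for stage and grade removes much of the first contribution and leaves the second.

Sampling could blur this, because HIF-1α varies with local hypoxia and three 0.6 mm cores cover only about 0.85 square millimetres, of which only part is stroma. Some women will be misclassified. However, both models use the same scores, so error unrelated to outcome should pull both estimates towards 1 without reversing their order. To erase the association, the cores would have to be almost uninformative about the tumour, which is unlikely with triplicate sampling and a marker that tracks stage and grade as you suppose.

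There is also a mathematical effect in the opposite direction. Adding strong predictors to a Cox model can move a hazard ratio away from 1 even without confounding. That would matter if the marker were barely related to stage and grade, but those are dominant predictors in endometrial cancer, and removing their shared contribution should outweigh it here.

Assuming that the marker's own contribution is adverse, expect both hazard ratios to exceed 1, with the adjusted one smaller. As a rough illustration only, an unadjusted value of 2 to 2.5 might fall to around 1.5, with the actual drop depending on how closely staining follows stage and grade. Precision will depend on the number of cancer deaths, so the adjusted interval could include 1 despite a real effect. In the plan, describe the unadjusted estimate as the overall prognostic association and the adjusted estimate as the information added beyond age, stage and grade.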